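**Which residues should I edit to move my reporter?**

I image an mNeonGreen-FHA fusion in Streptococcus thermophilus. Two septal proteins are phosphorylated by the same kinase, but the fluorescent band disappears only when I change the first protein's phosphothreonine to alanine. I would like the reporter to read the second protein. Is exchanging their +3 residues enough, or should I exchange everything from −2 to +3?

**Best answer**

A band like yours forms when a whole phosphoprotein holds enough reporter to stand out from the cytoplasm. Its motif contributes, but so may a second binding surface, its abundance, and the exposure and lifetime of its phosphate. Either edit could therefore leave the reporter on the first protein without recruiting any to the second. Try the longer exchange as a diagnostic, checking that both chimeras are phosphorylated.

Spend most of your effort outside the motif. Predict each full phosphoprotein with the FHA domain in AlphaFold3. Overall confidence may be similar, so inspect interfaces and predicted aligned errors for contacts specific to the first protein. Disrupt one in the substrate, in the reporter, and in both, then quantify the band. Before interpreting a decrease, exclude reduced phosphorylation, lower reporter levels and aggregation.

Also try FHA domains with other peptide preferences. If they all choose the first protein, it may simply offer the most available phosphothreonine.

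Grafting a secondary surface along with the motif remains unproven. Try it with the original site removed, and require any signal to depend on the kinase and the new threonine.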